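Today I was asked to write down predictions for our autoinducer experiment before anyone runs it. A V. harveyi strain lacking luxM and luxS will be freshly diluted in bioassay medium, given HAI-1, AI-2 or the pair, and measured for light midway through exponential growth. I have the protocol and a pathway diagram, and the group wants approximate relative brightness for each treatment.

A quick guess would award each signal a decent share of the light, overstating HAI-1 a hundredfold or more. I need to count the signals present when we read. CAI-1 should still be scarce, so HAI-1 alone leaves two receptors driving repression. I will predict about 0.1% of AI-2's brightness for it, and about double for the pair when AI-2 is low. Bright late responses may owe something to accumulated CAI-1. That is unproven and findings vary by lab, so I will check by reading our plate both early and overnight.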